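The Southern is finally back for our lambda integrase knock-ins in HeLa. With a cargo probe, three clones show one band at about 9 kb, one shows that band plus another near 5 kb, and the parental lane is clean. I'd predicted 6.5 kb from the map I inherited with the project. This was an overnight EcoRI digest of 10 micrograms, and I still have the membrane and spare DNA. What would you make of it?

My best bet is that the 6.5 kb prediction is wrong and the three single-band clones are good candidates. Random insertions wouldn't share a 9 kb junction fragment, provided the clones are independent. I'd consider these explanations in order:

1. The map misplaces an EcoRI site or omits sequence. The extra 2.5 kb is suspiciously close to a plasmid backbone. Sequence the whole donor and rebuild the predicted allele using the actual genomic flanks. If you used IntC3 at an attP pad and the donor carries both attB and attL, draw the plasmid opened at attL, since IntC3 tends to insert it that way with the backbone retained.
2. A flanking site is absent in your HeLa or blocked by overlapping CpG methylation. Amplify and sequence it from parental DNA, and switch enzymes if needed.
3. Digestion was incomplete, though that usually leaves some of the expected band. Check the gel photograph for an even smear, and repurify and redigest if it looks poor.

Run both junction PCRs now and sequence the products. If the donor has both att sites, the route isn't certain, so include primers for entry through each and for a backbone-free insert. Meanwhile, keep the membrane moist, strip it and reprobe for backbone. Signal at 9 kb would show that the fragment contains vector.

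The fourth clone probably has a second insertion, or a tandem copy if the donor map predicts a 5 kb fragment, so set it aside.

Use the spare DNA for a second digest with a methylation-insensitive enzyme that cuts once in the insert, outside the probe. One band of the newly predicted size, plus correct junctions, would support a single targeted copy.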